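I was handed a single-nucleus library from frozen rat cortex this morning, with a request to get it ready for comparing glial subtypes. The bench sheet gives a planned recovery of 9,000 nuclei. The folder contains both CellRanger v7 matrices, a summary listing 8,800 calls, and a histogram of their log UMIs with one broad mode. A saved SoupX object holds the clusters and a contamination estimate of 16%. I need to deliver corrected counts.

The natural first move is to take the saved estimate and run `adjustCounts`. Is there any reason I shouldn't?

I know that SoupX can overshoot badly when CellRanger labels thousands of nearly empty droplets as cells. They contain little besides background, so the whole library looks dirtier than it is. If that had happened, I would expect far more calls than the bench sheet predicts and an extra mode at the low end. I would then force a count modestly above the target and cut at the dip between modes.

Here I have 8,800 calls against 9,000 planned, all in one mode. The extra population simply isn't there, and an arbitrary cutoff could cost me glial nuclei, which tend to carry less RNA than neuronal ones. Although 16% would be high for whole cells, isolating nuclei releases cytoplasmic RNA and can leave more real background.

I'll keep the calls and apply `adjustCounts` with the existing estimate. Before sending the matrix, I'll make my usual check that each cell type retains its markers.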